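In drug washout experiments on mouse suprachiasmatic nucleus (SCN) explants, wild-type recovery is an unsafe guide to when a mutant will recover. A mutant slice that stays arrhythmic after one medium change can look damaged or lastingly suppressed and still restart.

The adenylyl cyclase inhibitor MDL-12,330A and the PKA inhibitor H-89 immediately abolish rhythms in Bmal1−/− explants, whereas wild-type rhythms damp with prolonged exposure. After chronic treatment, wild-type explants recover immediately on washout, but mutants usually restart only after a second washout, a pattern that rests on qualitative observation rather than measured recovery rates.

A workable approach is to plan for two washouts:

1. Culture slices on membrane inserts at 36 °C in 1.2 ml of recording medium containing 0.1 mM luciferin. Record baseline luminescence, including wild-type and vehicle controls.
2. Add 1 µM MDL-12,330A or 10 µM H-89 during a medium change, and leave the slices undisturbed throughout treatment.
3. Wash out by lifting each membrane into a new dish of fresh, drug-free medium, and keep recording.
4. Repeat the transfer for mutants that stay arrhythmic, and record further. No interval is established, so try three to seven days between washouts and another week afterward.
5. Fit the baseline and identify repeated peaks individually. Do not require a stable 24-hour period, because untreated mutant intervals average about 18 hours and vary widely.

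The cause of the delay is unknown. Mutants may simply need more time, but a second washout with continued recording works whether the wash or the wait matters.

To check in a different system or after failed recovery, give half of the arrhythmic slices a second change, leave the rest undisturbed, and record both groups for equally long. Keep the second wash if it brings earlier or more frequent recovery, just wait if both groups recover alike, and examine viability and drug carryover if neither does.

This advice applies to Bmal1−/− explants carrying the PER2::LUC reporter after chronic exposure at these doses. Other drugs behave differently. Both genotypes recover immediately after tetrodotoxin, mutants take a day or two after bicuculline, and neither recovers fully after pertussis toxin. Other doses, brief exposures, other cAMP inhibitors, other clock mutants and perfusion are untested, so allow time for delayed recovery without assuming it will occur.

By default, give arrhythmic Bmal1−/− explants a second washout and further recording after either inhibitor before concluding that their rhythms are lost.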